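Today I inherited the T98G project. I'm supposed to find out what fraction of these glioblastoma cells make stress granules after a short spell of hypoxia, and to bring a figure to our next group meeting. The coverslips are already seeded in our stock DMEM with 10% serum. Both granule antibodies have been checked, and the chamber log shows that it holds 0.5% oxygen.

Most people would simply gas the cells in their current medium. However, our DMEM's label lists 1 mM sodium pyruvate, which can prevent hypoxic granules, so I could get a misleading blank. I'll wash the coverslips, air controls included, into high-glucose DMEM with glutamine and serum but no pyruvate. After an hour, I'll start two hours of hypoxia, then fix at once. That could bring out granules in over half the cells. The supporting evidence is sparse, so spare wells will get 1 mM pyruvate back to test whether T98G behaves this way.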